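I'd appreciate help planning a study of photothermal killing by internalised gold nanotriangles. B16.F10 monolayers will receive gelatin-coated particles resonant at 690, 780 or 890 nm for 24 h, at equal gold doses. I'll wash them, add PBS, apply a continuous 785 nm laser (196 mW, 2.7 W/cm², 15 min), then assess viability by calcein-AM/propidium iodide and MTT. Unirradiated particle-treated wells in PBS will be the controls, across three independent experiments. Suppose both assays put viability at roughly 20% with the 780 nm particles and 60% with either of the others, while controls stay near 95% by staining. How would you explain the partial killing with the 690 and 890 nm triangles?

The most likely explanation is weaker photothermal heating by particles that are off resonance but still absorb at 785 nm.

Nanotriangle plasmon bands are broad, partly because each preparation contains a range of sizes and tip shapes. Your laser lies 95 nm to one side of the 690 nm peak and 105 nm to the other side of the 890 nm peak, so both should retain appreciable absorption. Clustering in endosomes tends to broaden the bands further. Cell death depends steeply on temperature and exposure time, so moderate heating can kill some cells while the well-matched 780 nm particles kill most. Similar survival in the two flanking groups is reasonable, although uptake also contributes and their absorption need not be identical.

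Since your controls are unirradiated, it is fair to ask whether the laser alone could account for the shared 40% loss. That would require cells without gold to spend minutes in the mid-40s °C or above. Water absorbs only roughly 2–3% of this light per centimetre, so a few millimetres of PBS takes up about 1–2 mW, enough for warming of around a degree at most. B16.F10 cells can make melanin, but an ordinarily pigmented monolayer is very thin and absorbs little in the near infrared. Unless your cultures are unusually dark, it should add little heat. Direct photochemical damage is also weak at this wavelength and intensity. Laser-only wells would document this, and I would expect them to stay close to control viability.

The 95% viability in your controls argues against toxicity from the particles or the time in PBS, and agreement between membrane staining and MTT supports real cell death. I would read the result as substantial killing by all three preparations, strongest when the resonance matches the laser.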